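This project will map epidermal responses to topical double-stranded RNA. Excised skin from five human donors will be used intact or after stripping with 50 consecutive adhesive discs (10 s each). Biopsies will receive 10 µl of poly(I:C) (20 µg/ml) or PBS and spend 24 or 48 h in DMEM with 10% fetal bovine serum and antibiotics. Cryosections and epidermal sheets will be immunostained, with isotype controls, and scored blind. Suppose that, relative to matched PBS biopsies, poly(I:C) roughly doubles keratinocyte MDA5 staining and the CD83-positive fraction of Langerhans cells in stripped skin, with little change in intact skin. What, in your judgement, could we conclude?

I start with what fifty strips do to skin. They remove much or all of the stratum corneum and stress the living layers, so some keratinocytes or Langerhans cells could become apoptotic during culture. But the stripped PBS biopsies undergo the same injury and incubation. To create a false doubling, death would have to be extensive and selective for the poly(I:C) samples. Skin explants generally remain viable for 24 to 48 hours, the dose is only 200 ng, and damage on that scale should be visible in the sections. Stronger MDA5 staining also fits living cells responding to double-stranded RNA, since MDA5 is interferon-inducible, and the isotype controls would flag general stickiness of dying tissue.

Next I wonder about the denominator, because Langerhans cells emigrate from explants. Could the CD83-positive fraction double without any cell maturing? That would require losing at least half of the population relative to PBS, almost entirely from the CD83-negative cells. Activated cells are the ones that preferentially leave, so migration is more likely to understate maturation. Cell density in the epidermal sheets would reveal so large a loss anyway.

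Finally, RNA could run into the medium and enter through the cut edges. It would be heavily diluted there, and the intact biopsies have the same edges yet barely respond, so I don't think that route explains the pattern.

I would conclude that topical poly(I:C) increases keratinocyte MDA5 and promotes a mature Langerhans cell phenotype in barrier-disrupted human skin, while intact skin is largely unresponsive at this dose and over this period. Better penetration is the likeliest explanation, possibly helped by priming from the injury. The result would not identify the receptor responsible or show whether Langerhans cells respond directly or through keratinocyte cytokines, but attributing the increases to poly(I:C) is sound.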